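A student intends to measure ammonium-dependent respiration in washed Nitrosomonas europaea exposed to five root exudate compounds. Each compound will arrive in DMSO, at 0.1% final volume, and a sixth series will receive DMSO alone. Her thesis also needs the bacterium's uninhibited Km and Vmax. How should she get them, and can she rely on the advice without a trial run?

Most people would fit the sixth series. However, this DMSO dose lowers both constants by about a third. Substituting gives v = (⅔Vmax)S/(⅔Km + S) at ammonium concentration S, which is still a perfect Michaelis–Menten curve.

Two things need no trial: omitting solvent removes this bias, and compounds should be judged against matched DMSO. The shift itself needs checking, because laboratories disagree. She should measure complete curves with and without DMSO and compare each constant separately. Unless both changes' confidence intervals lie within her chosen tolerance, her thesis should quote the solvent-free constants.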